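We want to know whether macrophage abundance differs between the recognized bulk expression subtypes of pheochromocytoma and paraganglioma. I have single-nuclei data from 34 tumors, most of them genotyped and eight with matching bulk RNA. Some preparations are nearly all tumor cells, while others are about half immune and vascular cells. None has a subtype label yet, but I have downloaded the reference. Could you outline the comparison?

Some of your preparations are half normal cells, and you still need to assign their subtypes. Pooled nuclei need not reproduce bulk RNA, so macrophages could steer a tumor toward immune-rich references and help create the very association you are testing.

Derive labels from neoplastic nuclei alone. Identify them through markers and inferred copy number, without patient integration, and total their raw counts per tumor. Quantile-normalize to the logged reference. Subtract each gene's average departure from genotype expectations, estimated from a batch-and-genotype model of genotyped, tumor-rich references. Use the original clustering genes, imputing gaps from the mean of about 15 cosine-nearest bulk tumors. Match the centering, project into the existing embedding, and adopt neighboring labels. Resample sparse tumors and omit unstable calls.

Then return to all nuclei and compare macrophage fractions between subtypes, treating each tumor as one observation. These fractions describe recovered nuclei, so confirm them by staining.

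Evidence for neoplastic-only labeling differs among labs. Compare it with all-nuclei labeling in your eight bulk pairs before interpreting the macrophage result.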